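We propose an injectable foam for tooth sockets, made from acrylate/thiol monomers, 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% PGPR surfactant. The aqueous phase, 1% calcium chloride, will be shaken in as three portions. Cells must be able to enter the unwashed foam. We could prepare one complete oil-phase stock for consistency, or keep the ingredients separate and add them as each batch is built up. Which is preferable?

Many reviewers would ask about droplets coarsening by Ostwald ripening, but your calcium chloride already limits that. My concern is that a complete stock lets two stabilizers interact before any droplets exist. A solid's grip on an interface depends on its surface, and a dissolved additive may alter that surface before the solid has taken hold.

Your stock would expose the hydroxyapatite to PGPR in just this way. That can prevent a stable emulsion, probably through altered wettability, and you might discard a usable formulation. Separate ingredients avoid this, but saving PGPR until all the water is in can leave closed pores, probably because so small a dose barely penetrates the mineral shells. Cells would then have no way in.

I favour the second option, provided that you specify PGPR addition just before the last water portion. Disperse particles and initiator in the monomers, and incorporate two portions with 25-second bursts of shaking. Add PGPR diluted with an equal mass of thiol, counting that thiol in the total, and then shake in the third. State that a centrifugal mixer is not a substitute for shaking, as it may not emulsify this mixture.

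Experience elsewhere is mixed, and cell infiltration has not been demonstrated, so promise only modest interconnection. Please include a pilot comparing the three addition times at equal dose, with windows seen by electron microscopy as the criterion for proceeding.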